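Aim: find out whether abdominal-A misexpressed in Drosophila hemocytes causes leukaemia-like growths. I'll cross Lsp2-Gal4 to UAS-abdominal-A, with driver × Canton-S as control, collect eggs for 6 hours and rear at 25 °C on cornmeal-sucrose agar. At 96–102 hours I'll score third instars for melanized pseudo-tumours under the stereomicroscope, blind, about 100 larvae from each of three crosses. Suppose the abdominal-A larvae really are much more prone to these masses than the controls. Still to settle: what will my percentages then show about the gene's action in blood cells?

A Gal4 cross reports on a cell type only if the driver is expressed there. Lsp2-Gal4 uses the regulatory sequence of Larval serum protein 2, a storage protein made by the third-instar fat body. It is a standard fat body driver and is not a hemocyte driver. Fat body expression is therefore the main manipulation in this cross. Attributing the result to expression in blood cells would require substantial unrecognised activity there, together with little effect from the strongly expressing fat body, which is unlikely.

Scoring melanized masses as a sign of blood cell overgrowth also assumes that they arise from a defect within those cells. However, normal hemocytes encapsulate and melanize damaged or abnormal tissue, and disturbed fat body is a well-established trigger. Ectopic Hox expression could alter fat body maturation, surface integrity or immune signalling enough to provoke that response. This route could account for the whole excess, and the masses could be full of hemocytes that never expressed the transgene. The Canton-S control cannot distinguish these origins.

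The percentages will therefore show that Lsp2-driven abdominal-A, acting most probably in the fat body, promotes melanotic masses. They will not show that the gene acts within blood cells or that the growths are leukaemia-like. To address that aim, the cross should be repeated with a hemocyte driver such as HmlΔ-Gal4, supported by He-Gal4, with expression confirmed by a UAS-GFP reporter and a UAS-only control included. Cg-Gal4 would not settle the matter, because it drives in both tissues. Hemocyte counts, phospho-histone H3 staining and lamellocyte markers would then test for proliferation and abnormal differentiation, while the Lsp2 cross would serve as the fat body comparison.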